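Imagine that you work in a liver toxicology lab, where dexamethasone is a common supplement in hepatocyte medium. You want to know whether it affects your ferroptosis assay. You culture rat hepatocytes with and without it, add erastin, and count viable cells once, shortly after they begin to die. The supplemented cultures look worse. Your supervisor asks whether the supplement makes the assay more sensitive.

Such counts arise from competing processes caught at one moment. Dexamethasone can deplete glutathione while its receptor induces ferritin, which stores iron. In kidney cells, early harm can give way to protection, apparently as iron restriction prevails. That rests on one cell line, so test your hepatocytes.

Hold pretreatment constant and keep sampling through extensive control death. At each time, divide supplemented by unsupplemented viability within each erastin-treated replicate. A ratio moving from below one to above one, supported by a treatment-by-time interaction, indicates reversal. Follow labile iron and ferritin alongside glutathione, both early and late.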